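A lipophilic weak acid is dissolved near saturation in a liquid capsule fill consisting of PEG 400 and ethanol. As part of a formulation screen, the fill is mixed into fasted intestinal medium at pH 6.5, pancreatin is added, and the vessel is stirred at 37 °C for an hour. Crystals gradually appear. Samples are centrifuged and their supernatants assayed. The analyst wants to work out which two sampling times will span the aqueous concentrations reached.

Begin with the mass balance, correcting all concentrations for dilution:

aqueous drug = total drug − precipitated drug − drug in settled oil.

The aqueous value is lowest when the last two terms together are greatest. In a heavily loaded medium-chain self-emulsifying fill, digestion can make them surge within minutes and then shrink. That is when samples just before enzyme and about 5 minutes afterwards are needed.

This fill contains only PEG 400 and ethanol. Neither is a lipase substrate, so it produces no lipid digestion products or resulting dense oil. The balance reduces to:

aqueous drug = total drug − precipitated drug.

Dilution weakens the cosolvents and leaves the drug supersaturated. At constant pH and temperature, crystals accumulate as the solution approaches its solubility. The subtracted term therefore grows or levels off, and the aqueous concentration falls or levels off.

The ordinary schedule follows. Take the high sample as soon as mixing is complete and the low sample at 60 minutes. Centrifuge them identically and report each as 100 × aqueous concentration / uncentrifuged total concentration.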